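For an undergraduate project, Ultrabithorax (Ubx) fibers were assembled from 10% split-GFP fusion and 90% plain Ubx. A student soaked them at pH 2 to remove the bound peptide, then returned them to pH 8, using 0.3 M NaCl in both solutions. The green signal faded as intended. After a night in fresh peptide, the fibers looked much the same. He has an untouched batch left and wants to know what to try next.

Treat the remaining batch with 1.25 M NaCl during both stripping and refolding.

**1. Why is his original buffer inadequate?**
Removing peptide exposes a pocket edged with negative residues. As the acid is neutralized, these probably bind the positively charged Ubx and obstruct the site. Neither 0.3 nor 0.5 M salt screens this enough, so fading does not prove that the sensor is ready.

**2. What exactly should he do?**
He should add 1.25 M NaCl to both his strip (100 mM glycine-HCl, pH 2.0) and three washes (100 mM sodium phosphate, pH 8.0). Fibers then spend the night at 25°C with 120 µM peptide in that phosphate buffer containing 0.5 M NaCl.

**3. Would still more salt be safer?**
No. The working range is about 1.0–1.25 M, and at 1.5 M leftover fluorescence masks rebinding. Since support for these limits is thin, he should confirm that fibers given peptide outshine identically treated fibers given none, adjusting salt in 0.25 M steps if necessary.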